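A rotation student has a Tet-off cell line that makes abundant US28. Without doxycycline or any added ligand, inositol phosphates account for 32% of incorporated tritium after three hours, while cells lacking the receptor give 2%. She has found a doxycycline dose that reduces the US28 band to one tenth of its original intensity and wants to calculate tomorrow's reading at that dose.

Receptors probably compete for limited downstream machinery, so model net output as AR/(R + K), where R is relative expression, A is the plateau, and K gives half that plateau. Dividing by the output at R = 1 gives the surviving fraction, S = R(1 + K)/(R + K).

Taking K = 0.1 and R = 0.1 gives S = 0.55. She should expect 2 + 0.55 × 30, or roughly 18%, whereas proportional scaling predicts only 5%. This K is tentative, so she should fit her own across several doses.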